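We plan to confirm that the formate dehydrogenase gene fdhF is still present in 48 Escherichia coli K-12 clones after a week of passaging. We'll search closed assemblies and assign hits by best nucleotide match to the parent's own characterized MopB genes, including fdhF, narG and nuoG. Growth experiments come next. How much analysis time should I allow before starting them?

Assigning genes by their closest match can mislead when an enzyme has relatives with the same fold and no cofactor. Among distant sequences, a missing metal ligand is lost in hundreds of other differences. That is how broad surveys come to count NuoG as formate dehydrogenase, and why they need time to examine the ligand in every hit.

The confusion requires a query far enough from its proper reference for another family to compete. Your references come from the parent itself. After a week, each surviving gene will be identical or nearly identical to its known original, so nuoG will match nuoG overwhelmingly, and fdhF will match fdhF.

An afternoon should be ample once the assemblies are ready. Run the search, tabulate the clones with a full-length fdhF match, and book the growth experiments for the next day.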